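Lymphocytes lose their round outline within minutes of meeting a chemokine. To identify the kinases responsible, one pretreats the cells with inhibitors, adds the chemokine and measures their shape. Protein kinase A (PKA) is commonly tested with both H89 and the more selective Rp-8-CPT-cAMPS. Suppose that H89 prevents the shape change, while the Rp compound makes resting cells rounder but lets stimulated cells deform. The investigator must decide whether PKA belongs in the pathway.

Repeat the experiment with less chemokine before crediting H89's other targets. H89 competes with ATP, but Rp compounds compete with cAMP, so their potency falls as cAMP rises:

IC50 ≈ Ki × (1 + [cAMP]/Ka)

Here Ki is the inhibition constant, and Ka is the cAMP concentration giving half-maximal activation. A dose sufficient at rest may therefore be overwhelmed during stimulation. Gi coupling does not exclude this, since CXCL12 rapidly raises cAMP in CEM T cells, at least partly through calcium.

Hold the antagonist constant and dilute the chemokine, including a three- to fourfold step. Choose a dose at which vehicle controls still respond clearly, and measure each treatment's shape change from its own unstimulated baseline.

PKA contributes if the antagonist now works, a biosensor shows PKA activation before deformation, and the anchoring disruptor Ht31 also inhibits the response. Report both chemokine doses.

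This explanation rests mainly on pharmacology in one cell line, so check whether PKA escapes inhibition at the higher dose. If cells deform while PKA remains suppressed, investigate H89's other targets.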